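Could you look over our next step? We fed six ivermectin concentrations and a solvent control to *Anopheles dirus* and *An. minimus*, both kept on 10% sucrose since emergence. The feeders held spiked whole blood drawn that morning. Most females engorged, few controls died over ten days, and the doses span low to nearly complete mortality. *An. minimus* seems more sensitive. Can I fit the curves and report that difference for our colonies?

Yes, go ahead. Such comparisons become misleading when plasma replaces blood, because it lowers ivermectin's lethality in *An. dirus* but raises it in *An. minimus*. Your feeders held fresh whole blood, so that bias is absent. Your diet needs no allowance either. Prolonged vitamins can inflate the LC50, whereas stopping at 48 hours avoids most of that and may help survival, but you gave none.

For each colony, fit mortality = b + (1 − b) × C^h / (LC50^h + C^h), with concentration C, baseline mortality b and slope h. Report both LC50s and their ratio with confidence intervals.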